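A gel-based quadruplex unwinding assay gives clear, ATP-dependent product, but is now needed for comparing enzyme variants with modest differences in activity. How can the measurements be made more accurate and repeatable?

Compare rates from full time courses, with wild type run beside the variants every day. Endpoints hide modest differences, especially near the plateau.

- Purify the proteins identically and check concentrations on one stained gel. Use two independent preps each, since prep differences can mimic a mutation's effect.
- Use one batch of folded substrate, a master mix and single-use enzyme and ATP aliquots. Include 0.1 mg/mL BSA to limit adsorption.
- Choose a subsaturating enzyme concentration giving a half-time of about 3 to 5 minutes. Take around eight points spanning the rise and plateau, quenching in SDS and EDTA.
- Include no-enzyme and no-ATP controls with trap, plus a fully annealed product marker. Use the lowest trap concentration that captures product efficiently, since trap can open quadruplexes itself.
- Quantify product as a fraction of total lane signal on unsaturated images, then fit both rate and amplitude.
- If your substrate should be intramolecular, check the no-enzyme lane for a slower, intermolecular band. That form gives the same duplex and could supply all your product. If it's present, fit the decline in each folded band's share of the lane separately.

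Repeat on at least three days and report ratios to wild type with confidence intervals. First, try wild type against itself from separate dilutions to see how small a difference you can resolve.

If that isn't sensitive enough, a real-time fluorescence assay gives denser curves and easier replication. To distinguish weaker binding from slower unwinding, add an enzyme titration.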